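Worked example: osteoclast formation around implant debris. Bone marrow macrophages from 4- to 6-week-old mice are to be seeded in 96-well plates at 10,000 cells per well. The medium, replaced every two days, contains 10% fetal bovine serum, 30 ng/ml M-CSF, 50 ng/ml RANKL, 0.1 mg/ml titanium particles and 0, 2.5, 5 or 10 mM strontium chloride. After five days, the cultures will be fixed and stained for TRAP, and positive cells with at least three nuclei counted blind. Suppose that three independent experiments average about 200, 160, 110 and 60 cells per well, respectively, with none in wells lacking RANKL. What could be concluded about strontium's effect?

The counts fall by 20%, 45% and 70% as strontium rises, and the absence of cells without RANKL tells me the assay is measuring RANKL-dependent osteoclast formation.

I first wonder whether strontium simply kills the precursors. Fusion depends on cell density, so substantial cell loss could produce this pattern. But strontium is a calcium-like ion of low toxicity, generally tolerated by cultured cells at low millimolar concentrations, and it can influence osteoclast development through calcium-sensing and RANKL-related signalling. The decline is already present at 2.5 and 5 mM, where extensive killing is unlikely, especially with serum and M-CSF supporting survival. Some contribution at 10 mM is possible, but it would not readily explain the whole series. Counting total nuclei in the same wells would show whether the precursors remain.

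I also consider the added salt. The top dose contributes at most about 30 mOsm, roughly a tenth of the medium's osmolarity, and the lowest contributes only a quarter of that. This seems too small to be the main cause.

I would conclude that strontium chloride dose-dependently inhibits RANKL-driven osteoclast formation in the presence of titanium particles, by about 70% at 10 mM, with half-maximal reduction at roughly 6 mM. Reduced differentiation or fusion is the likeliest explanation. Because all the strontium comparisons contain titanium, I would not claim that the effect is specific to particle stimulation, and these counts do not yet establish reduced bone resorption or protection of an implant.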